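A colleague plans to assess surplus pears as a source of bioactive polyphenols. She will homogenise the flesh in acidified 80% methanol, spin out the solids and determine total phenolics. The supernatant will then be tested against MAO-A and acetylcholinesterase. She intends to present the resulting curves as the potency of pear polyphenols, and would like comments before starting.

The plan measures extract potency, but attributing it to polyphenols needs a check for protein. Similar extracts of Annurca apple retain thaumatin-like protein, and that fraction inhibits MAO-A at low micromolar concentrations and acetylcholinesterase more weakly. The protein probably does the inhibiting, although polyphenols accompanying it may. Pears need not behave alike, but I recommend these additions.

1. Load extract representing 20–35 mg of flesh on reducing 15% SDS-PAGE beside a known amount of protein, and stain with Coomassie. The apple band lies near 33 kDa. With no band, comparable carry-over is unlikely and the original plan can proceed.
2. If there is a band, measure protein by Bradford, checking against band intensity because polyphenols interfere. Measure phenolics by Folin–Ciocalteu as gallic acid equivalents (GAE).
3. Reserve some crude extract. Apply 1 mL to a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, following absorbance at 280 nm.
4. Use the apple positions as a guide, with protein near 0.6 column volumes and polyphenols near 0.9 and 1.3. Release the last pool with 1 mL of 1 M NaOH and neutralise promptly, as alkali degrades phenolics.
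5. Confirm that the polyphenol pools have no band, and determine GAE recovery.
6. Assay the reserved extract, every fraction and the recombined polyphenol pools together against matched buffer blanks. This matters most, because differences between batches or runs can imitate an effect of removal.

Activity that holds steady after allowing for recovery means protein contributes little. A decline warrants protease treatment and phenolic analysis of the protein fraction before the protein gets any credit. That fraction's potency belongs in protein units, which are a different scale from GAE.

She should run the gel first and base her polyphenol claim on material without detectable protein.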